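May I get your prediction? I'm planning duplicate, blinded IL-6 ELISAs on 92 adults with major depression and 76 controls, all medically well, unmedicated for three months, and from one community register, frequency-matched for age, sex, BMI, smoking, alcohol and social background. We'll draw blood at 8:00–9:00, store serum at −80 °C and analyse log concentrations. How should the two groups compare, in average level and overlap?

Serum IL-6 in medically well adults is low, roughly 1 to 3 pg/mL, which is the range a high-sensitivity ELISA covers. It varies severalfold between people, with a long upper tail, and responds to body fat, age, smoking, sleep and time of day. Logs deal with the tail, and duplicates reduce assay noise, but the wide biological spread remains. Depression tends to come with mild inflammation in some patients, so any shift will be small relative to that spread.

Could background differences create the shift by themselves? The depressed group would have to be appreciably heavier, older or more likely to smoke, for example. But you have matched on those, along with sex, alcohol and social background, and recruited everyone from one register. Illness and medication are excluded, and both groups share the morning draw. Frequency matching can leave small imbalances, but something like half a BMI unit would move IL-6 by only a few percent, too little to change my prediction.

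I expect the depressed group to have a modestly higher average, with extensive overlap. As a rough estimate, its geometric mean might be 20 to 40% higher, perhaps 1.9 against 1.5 pg/mL, or about 0.3 to 0.5 standard deviations on the log scale. The distributions would then overlap by around 80 to 90%, and a randomly chosen patient would exceed a randomly chosen control only about 60% of the time.

With 92 and 76 participants, the standard error of the difference is about 0.16 standard deviations. You would probably detect a shift of 0.5, and have about even odds at 0.3. Report the ratio of geometric means with its confidence interval and plot the individual values. Most patients will sit within the control range, so IL-6 will not tell you which individual is depressed.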